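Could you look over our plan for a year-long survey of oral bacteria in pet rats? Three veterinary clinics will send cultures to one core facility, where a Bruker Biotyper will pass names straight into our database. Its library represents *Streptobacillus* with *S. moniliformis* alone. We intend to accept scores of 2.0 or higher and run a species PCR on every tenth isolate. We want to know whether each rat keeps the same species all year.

Have the database store those calls as "*Streptobacillus* sp." With such a library, a sister species can reach 2.0 and pass supposedly specific PCRs, so a change of species could go unseen. That false match is known for one lineage on library DB 5627. Results differ between labs, so begin by sequencing several of the core's high scorers beside a confirmed control.

For each isolate you will name, compare about 1,480 bases of 16S with type strains. True members show 99.8–100% identity, and sisters roughly 98–98.6%. Then concatenate *groEL*, *recA* and *gyrB* and build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates.

Is this certain to work? Sequencing does separate these species, but an individual isolate may remain borderline. Settle it by genome-wide average nucleotide identity against the type strain in both directions, with a boundary of 95–96%. Adding library spectra is an unproven shortcut that needs validation on independent isolates.

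Enter *S. moniliformis* in a rat's record only once the sequences place its isolate within that species.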